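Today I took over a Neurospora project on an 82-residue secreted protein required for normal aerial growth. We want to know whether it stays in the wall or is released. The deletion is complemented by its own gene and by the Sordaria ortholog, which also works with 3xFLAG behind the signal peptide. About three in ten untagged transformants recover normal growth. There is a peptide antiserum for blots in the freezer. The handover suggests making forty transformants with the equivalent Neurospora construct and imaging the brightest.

A quick picture of the brightest transformant could present a dead fusion as the working protein. Even correct localization would not expose the mistake. The Sordaria result establishes tolerance only for Sordaria's protein, whose end may be packed or processed differently. I would be lengthening ours by about a quarter with a highly charged tag, and if that kills it, all forty transformants fail together.

First I will inspect the predicted structure and any mutant data for important residues near the mature N terminus. Finding some would make me more pessimistic, although finding none would not clear the design. There is no established failure rate, so my own rescue assay must decide.

Next I will spread the effort across constructs: the proposed fusion, a single Strep tag at that site, and a C-terminal tag. The tagged Sordaria strain gets a fresh stock and a place in every assay.

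For the pilot, p = 0.3 gives n = ln(0.05)/ln(0.7) = 8.4, so I need nine transformants per design. That provides at least a 95% chance of one or more rescuers, assuming the fusion is as active as the untagged protein.

Then I will measure aerial hyphal height beside wild type, deletion and untagged complement, so that partial rescue is visible, and blot for secretion and expected size. If several transformants export intact protein but still resemble the deletion, I will drop that design. Scaling up waits for rescue.

Should all our fusions fail, I will image the functional Sordaria fusion, and the legend will identify it as a stand-in for the native protein.

Finally, whichever strain I image, I will separate wild-type cultures into medium, wall and intracellular fractions and probe them with the antiserum. Markers for each compartment and a cytosolic control for broken hyphae will show whether I can trust the comparison with the images.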